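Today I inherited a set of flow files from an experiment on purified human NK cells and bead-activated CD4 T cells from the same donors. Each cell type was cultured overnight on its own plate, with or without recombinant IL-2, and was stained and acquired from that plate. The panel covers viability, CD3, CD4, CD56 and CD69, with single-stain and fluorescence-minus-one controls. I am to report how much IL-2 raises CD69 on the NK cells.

Seeing NK cells and activated T cells in one experiment makes me think about the CD3 gate. When the two share a well, NK cells can take on CD3 through contact and stain weakly for CD4. Negative gates then drop real NK cells, and the remedy is to label the NK cells with a tracking dye before mixing. Here, though, each cell type stayed on its own plate through to acquisition. The NK cells never met the activated T cells, so conventional gating is appropriate and these files will do as they are.

1. I'll check compensation against the single stains and look at the time plot for interruptions in flow.

2. I'll draw a lymphocyte gate on forward and side scatter, leaving room for cells that have enlarged with stimulation.

3. I'll select singlets by forward scatter area against height and remove dead cells using the viability stain.

4. I'll define NK cells as CD3-negative and CD56-positive, taking both CD56-bright and CD56-dim cells. Any clearly CD3-positive cells on the NK plate are most likely T cells left over from purification, and excluding them is correct. The T cell files show me what positive staining looks like.

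5. I'll set the CD69 threshold from its fluorescence-minus-one control and use the same gates for each donor's treated and untreated wells.

6. I'll divide the CD69-positive NK count by the total live NK count in each well and multiply by 100, making sure there are enough events for a stable percentage.

7. I'll average replicate wells and subtract each donor's untreated percentage from that donor's IL-2 percentage.

My report will show the paired values and their difference in percentage points for every donor, along with viability and an example of the gates.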